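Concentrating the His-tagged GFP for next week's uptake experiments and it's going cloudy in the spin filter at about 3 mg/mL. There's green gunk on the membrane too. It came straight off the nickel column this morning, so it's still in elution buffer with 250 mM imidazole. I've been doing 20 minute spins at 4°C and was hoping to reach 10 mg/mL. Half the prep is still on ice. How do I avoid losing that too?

Keep the second half out of the concentrator until you've changed its buffer. The likeliest problem is that long spins build a very concentrated layer at the membrane, and the elution buffer, with its imidazole and traces of nickel, may be encouraging aggregation.

Add 1 mM EDTA, then desalt or dialyse overnight into 20 mM HEPES, pH 7.5 to 8, with 300 mM NaCl and 5 to 10% glycerol. Clear it at top speed for 10 minutes. Use a fresh, rinsed 10 kDa filter and spin for 3 to 5 minutes at a time, mixing gently between spins. Try a small portion first, and stop at any haze or when the concentration stops rising as the volume falls.

If it still clouds near 3 mg/mL, settle for 2. That is about 70 µM, enough for a 5 to 10 µM uptake experiment with a matching buffer control. If you really need 10 mg/mL, test 500 mM NaCl or 50 mM each of arginine and glutamate, bearing in mind that carryover can reduce uptake.

Spin down the cloudy half too, since the green supernatant is probably usable after the same exchange. Snap freeze aliquots for next week and spin each after thawing, because aggregates stuck to cells can look like uptake.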